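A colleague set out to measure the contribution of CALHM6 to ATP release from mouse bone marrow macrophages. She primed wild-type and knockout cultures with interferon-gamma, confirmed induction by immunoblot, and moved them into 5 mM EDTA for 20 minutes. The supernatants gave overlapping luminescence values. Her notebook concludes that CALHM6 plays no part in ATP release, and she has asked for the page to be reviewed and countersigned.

Repeat the experiment by letting ATP build up for three hours in normal calcium-containing medium, with poly(I:C), LPS and ARL 67156 present the whole time. The present conclusion cannot be signed off, because short chelation is a CALHM1 assay and does not reveal release by CALHM6. The likely explanation is that CALHM6 remains within the cell until it is called to the surface. Her blot shows only that the protein was made.

For the repeat, she should plate fresh, unprimed cells at about 150,000 per well of a 48-well plate, matching the genotypes in case cell contact matters. Standard DMEM, with roughly 1.8 mM calcium and its usual magnesium, is suitable, and EDTA must be left out. Half the wells of each genotype receive a single addition giving 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156. The rest receive just the ARL 67156, which restrains the enzymes that destroy extracellular ATP.

The plate then stays at 37°C for the full period, since any wash would remove what has gathered. She should assay the supernatants with luciferase, using a nanomolar standard curve in identical medium. For each genotype she subtracts the unstimulated value from the stimulated one, and then takes the knockout's increase away from the wild type's.

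The remainder will probably be small enough for slight cell damage to mimic, so she needs LDH readings alongside it. Parallel wells spiked with known ATP will show how much is lost during incubation, which matters especially with serum.

If only primed cells remain, she should still add both stimuli and pilot several collection times, as that variation is untested. Even the main recipe has limited support. Success would not prove that calcium is required, since stimulus and duration also change, or that ATP passes through CALHM6 itself.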